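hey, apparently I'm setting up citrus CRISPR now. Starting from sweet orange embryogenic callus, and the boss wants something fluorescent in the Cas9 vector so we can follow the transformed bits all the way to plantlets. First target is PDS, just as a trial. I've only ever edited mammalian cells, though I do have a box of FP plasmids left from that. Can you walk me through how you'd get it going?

The big changes are that Agrobacterium does the delivery and plantlets take roughly a year. Here's how I'd start.

1. Test your callus now on embryo induction medium, since old lines can stop regenerating. Run a kill curve too, around 25 to 100 mg/L for kanamycin.

2. Get a plant binary vector with Cas9 under a ubiquitin or YAO promoter, Arabidopsis U6 guide cassettes and plant selection. Your mammalian promoters won't do the job.

3. Give the FP its own 35S or ubiquitin cassette. Mammalian coding sequences generally work, so check your box for tdTomato, my pick for dense embryos and green shoots. Use a bandpass filter around 570 to 620 nm to exclude chlorophyll. EGFP is well proven in citrus, but gets harder to see as tissue greens.

4. Choose two guides in early PDS exons. Sequence the sites in your callus first, because sweet orange is highly heterozygous.

5. Soak freshly subcultured callus for 10 to 20 minutes in strain EHA105 at an OD600 of about 0.5 with 100 µM acetosyringone. Blot well to prevent overgrowth, then cocultivate for three days in the dark at about 23°C.

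6. Select on Murashige and Tucker (MT) medium with your antibiotic and 400 mg/L cefotaxime, transferring every three weeks. Pick fluorescent clumps after six to ten weeks and keep them separate. Escapes are common in citrus.

7. Check editing by amplicon sequencing before investing in regeneration. If it's poor, try a few daylong spells at 37°C, then new guides.

8. Induce embryos on MT with about 5% maltose and 500 mg/L malt extract, then germinate with about 1 mg/L GA3. Genotype the shoots again, as chimeras occur.

Run a no-guide control alongside. PDS knockouts are white, weak and won't survive in soil, so that control shows whether regeneration works and whether your marker stays visible in green leaves.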